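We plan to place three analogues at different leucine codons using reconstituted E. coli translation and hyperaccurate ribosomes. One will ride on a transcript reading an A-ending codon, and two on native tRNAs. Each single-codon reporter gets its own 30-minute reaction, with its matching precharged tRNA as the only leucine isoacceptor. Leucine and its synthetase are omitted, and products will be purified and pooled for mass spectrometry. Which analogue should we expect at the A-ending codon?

Using natives alongside a transcript raises the question of unequal rivals for one slot. In peptide database searches, for example, a wrong sequence of the right mass can outscore the true one and take its spectrum. But a rival has to be present to win.

When leucine tRNAs share a tube, natives can invade a transcript's codon, probably aided by their modifications, and hyperaccurate ribosomes block third-position G:A pairing without blocking C:A. That is why splitting codons within one reaction goes best with an evenly matched, all-transcript set.

Your transcript, however, is the only leucine tRNA in its tube, and the products meet only after translation. Expect the full-length peptide to carry the transcript's analogue at that codon. Keep your native preparations, run the three reactions as planned, and read the masses as usual.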